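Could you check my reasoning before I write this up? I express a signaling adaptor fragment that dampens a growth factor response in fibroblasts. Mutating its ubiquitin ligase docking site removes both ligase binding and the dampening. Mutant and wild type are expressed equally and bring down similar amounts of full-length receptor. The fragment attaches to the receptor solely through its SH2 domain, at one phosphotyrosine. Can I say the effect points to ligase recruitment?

A quick reading can wrongly certify a mutant as selective when it grips its target in two places, because either grip may carry the pull-down after the other fails. Your fragment holds just one phosphotyrosine, so no spare contact could conceal damage. The full-length receptor control tests the right interaction, and you can go ahead. Show the inputs, retained receptor binding and lost ligase binding beside the signaling data. Write that the results support a requirement for ligase recruitment, without claiming that receptor affinity is unchanged.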